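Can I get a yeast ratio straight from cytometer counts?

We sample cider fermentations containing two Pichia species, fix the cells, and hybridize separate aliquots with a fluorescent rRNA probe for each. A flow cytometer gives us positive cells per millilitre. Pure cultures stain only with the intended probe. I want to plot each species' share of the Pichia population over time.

Best answer: The usual calculation, A/(A + B), assumes both probes detect their targets equally well, which pure-culture checks do not establish for mixtures. At every time point, stain another aliquot with a genus-wide probe to obtain G. If species counts A and B add up to G within replicate variation, plot the usual ratio. If they fall short, plot 1 − (A + B)/G as unassigned and bound the first species between A/G and 1 − B/G. These unvalidated bounds require equal genus detection and no third Pichia species.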